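Binding can look feeble when a preparation loses the arrangement that normally supports it. That connects today's two readings.

Antibodies make white cells engulf live malaria parasites at doses too low to work on beads bearing the parasite's coat protein. Possibly the dense natural coat holds antibody better, though handling differs too.

Likewise, a seemingly floppy protein fragment, unfolded during purification, can keep its strong binding motif working while its weak one barely engages. Some local structure that aligns the two possibly never returns.

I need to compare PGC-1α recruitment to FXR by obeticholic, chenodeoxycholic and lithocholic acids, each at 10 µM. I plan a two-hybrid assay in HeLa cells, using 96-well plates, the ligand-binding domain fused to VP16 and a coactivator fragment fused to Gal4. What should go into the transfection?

My fusions would also be working without their normal support, so I risk underestimating binding. FXR alone is my coated bead, and the FXR–RXR dimer is the natural form. Endogenous RXR probably can't keep up, and even obeticholic acid could look inactive. Gentler handling, which protects the fragment, won't supply an absent protein.

So I should cotransfect RXR, although Gal4 does the DNA binding. Per well, I'll start with 50 ng UAS–firefly, 1 ng Renilla and 5 ng each of the two fusions and unfused RXRα. I'll pilot vehicle and strong and weak agonists across RXR doses, including zero, at constant total DNA, then keep the lowest dose that responds reliably.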